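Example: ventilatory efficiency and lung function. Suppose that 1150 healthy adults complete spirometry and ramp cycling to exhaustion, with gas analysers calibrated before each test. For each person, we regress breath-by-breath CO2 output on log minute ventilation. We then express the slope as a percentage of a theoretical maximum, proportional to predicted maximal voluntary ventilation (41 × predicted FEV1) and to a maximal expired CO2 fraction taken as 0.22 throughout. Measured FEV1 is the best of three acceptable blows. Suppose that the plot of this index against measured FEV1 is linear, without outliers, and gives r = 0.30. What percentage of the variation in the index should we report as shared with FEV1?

We start by squaring the correlation: 0.30 × 0.30 = 0.09. With a linear plot and no outliers, that is a fair summary, provided nothing in building the index has distorted it.

Could the constants be wrong? Certainly 41 and 0.22 are approximations, but we apply both to everyone. Replacing either multiplies every score by the same factor, leaving the ranks and r exactly as they were. Individual ceilings would define a different index from the one we are describing.

Next we follow the breath through the equipment. The mask and flow sensor add dead space, the sampling line delays the CO2 signal, and drying the gas raises its CO2 fraction. Standard processing corrects for these, and calibration limits drift. The forced blows can briefly alter airway tone, but hardly enough in healthy adults to affect a cycling test. Leftover errors would need to be a substantial part of the spread between people to move r much, whereas we would expect roughly a few percent of each reading.

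Finally, our denominator contains predicted FEV1, which tracks measured FEV1 through age, sex and height. The exercise slope also depends on body size, so those factors may shape the correlation. That would matter if we claimed an independent effect of lung function, but it does not alter how much variation these two quantities share.

We should report that about 9% of the variation in the index is shared linearly with measured FEV1, leaving about 91% unaccounted for by that relationship.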